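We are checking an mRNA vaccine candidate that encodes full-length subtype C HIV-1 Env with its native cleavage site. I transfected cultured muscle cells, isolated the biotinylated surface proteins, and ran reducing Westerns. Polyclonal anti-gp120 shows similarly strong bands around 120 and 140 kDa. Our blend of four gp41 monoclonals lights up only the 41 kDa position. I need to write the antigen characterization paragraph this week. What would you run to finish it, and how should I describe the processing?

First, probe a duplicate blot with an antibody to gp41's membrane-proximal external region (MPER). Your upper band is probably uncleaved gp160, which can run at that position and go unseen by a blend that binds free gp41 well. Calling it gp120 could roughly double your cleavage estimate.

The usual choice is 2F5 at 2 µg/ml, but subtype C often lacks its epitope, so check your sequence and consider 4E10. Load mock-transfected material and a comparable amount of known gp160. Faint, specific staining of only the upper band favors precursor. An empty lane tells you nothing if the gp160 control also fails.

Next, digest denatured, reduced sample to completion with PNGase F and detect with anti-gp120. Expect about 60 kDa from gp120 and 90 kDa from precursor. Preferential binding of GNA lectin to the undigested upper band adds support.

If the results agree, report mixed processing, with the approximate cleaved fraction given by lower/(lower + upper) from unsaturated, background-corrected anti-gp120 signals. Evidence for this antibody blind spot comes from one viral clone, so let these checks decide for your construct.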